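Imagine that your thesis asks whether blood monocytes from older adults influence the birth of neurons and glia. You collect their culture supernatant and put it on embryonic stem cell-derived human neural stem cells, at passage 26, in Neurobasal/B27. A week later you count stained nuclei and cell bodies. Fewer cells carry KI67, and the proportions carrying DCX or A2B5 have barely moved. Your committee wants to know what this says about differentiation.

So far, it says little, because two of your choices could hide the answer. Neurobasal/B27 can conceal a rise in both markers, and long passaging can erase the glial response. Division slows either way, which makes the experiment look trustworthy. Before that meeting, repeat it with cells below passage 10 in KnockOut DMEM/F-12 plus 2% B27. Run Neurobasal beside it with the same supernatant, and give each base cell-free controls and a known inducer. Support for this comes from just one line, so let that comparison decide for yours.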